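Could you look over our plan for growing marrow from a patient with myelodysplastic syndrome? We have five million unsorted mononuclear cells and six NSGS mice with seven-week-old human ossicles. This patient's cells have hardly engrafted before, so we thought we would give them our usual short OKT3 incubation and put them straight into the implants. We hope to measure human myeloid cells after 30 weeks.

I would inject intravenously. With slowly engrafting acute myeloid leukemia, T cells can escape OKT3 after delivery into an ossicle and cause graft-versus-host disease before the graft develops. Circulating leukemia reaches ossicles about as well, without irradiation.

Use 1 µg OKT3 per million cells for 15–30 minutes, skip the wash, and give each mouse about 0.7 million cells. If you must inject locally, physically remove T cells first.

Results across laboratories are mixed, and your disease is an extrapolation, so check monthly CD3 counts and confirm myeloid colonization in harvested ossicles.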